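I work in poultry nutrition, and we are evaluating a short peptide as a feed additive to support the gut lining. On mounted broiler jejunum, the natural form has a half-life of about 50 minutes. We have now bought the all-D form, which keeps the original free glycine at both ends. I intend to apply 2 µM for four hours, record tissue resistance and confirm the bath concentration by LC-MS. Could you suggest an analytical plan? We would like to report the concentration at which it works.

Your tissue may see much less than 2 µM for most of the run. Glycine has no handedness, so making the peptide all-D left both terminal residues as they were. Mucosal peptidases may go on removing them, and reporting the dose as a steady concentration would then overstate exposure.

Begin with a working half-life of 100 minutes, twice that of the natural form. Keep the tissue condition and the ratio of area to bath volume comparable, since both affect the rate.

Predict the concentration as dose × 2^(−t/half-life), where t is the time since addition. At 240 minutes, this comes to about 0.38 µM, or a fifth of what you added. Allow for half-lives from 50 to 200 minutes, which would leave about 0.07 to 0.87 µM.

Build the curve from 0.02 to 2.5 µM, and confirm that quenched samples at the low end still give a usable peak. Include the fragments formed by losing the amino-terminal glycine, the carboxyl-terminal glycine and both together. Be ready for a minor product of the natural form to become the major one.

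Then check the prediction in your own birds' tissue. Support for doubling is narrow, findings across labs are inconsistent, and chickens may differ. Take pilot samples at 0, 25, 50, 100, 150 and 200 minutes. Fit a line to the natural log of concentration versus time, and replace my estimate with −0.693/slope, provided there is no clear curvature. Fragments should build up as the parent goes, since loss alone could also mean absorption or binding to the apparatus.

For the resistance work, add the main fragments alongside the parent in separate chambers. They might oppose its action, though that is uncertain at the amounts formed naturally. Report the starting dose with the measured time course.

Should you later cap the ends, cyclize the peptide or put D-residues at both termini, drop the twofold assumption, because stability could be much greater.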